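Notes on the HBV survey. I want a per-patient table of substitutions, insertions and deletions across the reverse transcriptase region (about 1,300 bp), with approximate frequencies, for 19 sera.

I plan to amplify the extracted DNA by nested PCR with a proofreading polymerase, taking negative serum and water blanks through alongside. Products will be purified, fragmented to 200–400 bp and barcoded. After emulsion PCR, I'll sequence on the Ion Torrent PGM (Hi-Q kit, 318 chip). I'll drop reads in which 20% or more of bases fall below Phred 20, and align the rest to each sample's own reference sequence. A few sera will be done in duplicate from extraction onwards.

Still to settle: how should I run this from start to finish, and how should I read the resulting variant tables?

Let's follow one viral molecule. It is extracted, copied through two PCRs, fragmented and amplified on a bead. Proofreading keeps copying errors low, but if only 50 genomes entered the tube, thousands of reads still describe only those 50. Low-titre sera will therefore give unreliable frequencies.

On the chip, our fragment meets one nucleotide at a time. A run of six identical bases fills in a single flow, and the instrument must infer six, rather than five or seven, from the pH pulse. Our intact molecule can now be recorded as a frameshift. Hi-Q reduces this, but roughly a percent to tens of percent of reads can be affected at difficult runs, which is just where minority variants lie. One miscount barely affects our whole-read filter, blanks contain no template to reveal it, and duplicates repeat it. Real polymerase slippage favours the same runs, so we cannot settle this by position alone.

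We then compare the read with that patient's own reference. If this is the sample's consensus, a fixed resistance mutation disappears from the table, and any miscount in the consensus is built in.

As planned, we will get tables with false indels, mostly single bases at homopolymers and recurring across patients. We should measure viral input and take Sanger-verified HBV clones of matching genotypes, at similar copy numbers, through the entire workflow to establish error by position and strand. After sequencing, we trim primers, check each consensus for frameshifts, align, and also annotate against a standard genotype reference. We can report substitutions above a rough 1–2% floor where input, both strands and clone background support them. Homopolymer indels and adjacent substitutions should be marked unresolved until confirmed by another chemistry, such as Illumina. Longer or in-frame indels away from runs are more credible, and we should annotate confirmed changes in both the polymerase and overlapping surface reading frames.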